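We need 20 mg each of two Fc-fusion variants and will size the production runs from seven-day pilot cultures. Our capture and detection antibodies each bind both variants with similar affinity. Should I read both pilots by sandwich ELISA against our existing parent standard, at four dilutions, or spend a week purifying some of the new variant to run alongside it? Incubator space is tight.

The first option assumes that a signal means the same amount whichever form produces it. But recognition depends on local features, which related forms may display differently, so part of what is present can go unseen. In mixed brain cultures, for instance, a lectin that stains round microglia well can miss branched ones, and the total comes out short.

Your new variant could be the branched cell. If it responds weakly, you'll fill scarce incubator space to cure an imaginary shortage. It could also read high and leave you with too little.

Spend the week. Similar affinities still allow a roughly fourfold error in a sandwich, possibly because capture changes the conformation of the other epitope, and all four dilutions would agree on the wrong answer. Purify the variant using your production host and process, quantify both proteins by A280, and run both curves on one plate in culture medium. Size each run from the titre against its own standard.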